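Can the apparatus imitate the interaction being studied? In one optical assay, a fluorescent protein lights up when it docks on a molecule fixed inside a minute metal well. Protein lodged on the well's surface also gives light, so docking is overcounted unless a second signal confirms it.

In electron microscopy, filaments called microtubules are scored for touching cell particles on a plastic film. Film blocked only in the cold still traps them when warmed, producing accidental contacts. A second, warm serum block reduces these. Both assays can mistake adhesion to the equipment for affinity.

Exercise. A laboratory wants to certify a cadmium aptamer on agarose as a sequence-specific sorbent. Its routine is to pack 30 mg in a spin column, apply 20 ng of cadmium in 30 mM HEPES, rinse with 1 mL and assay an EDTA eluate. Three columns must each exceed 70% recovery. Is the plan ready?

Solution. The test credits the aptamer with everything the column retains, although a multitude of weak sites can trap a trace substance. Agarose and DNA backbone stand where the well and film stood, and cadmium is the potential stray. Recovery may thus flatter the sequence, certifying a sorbent no better than arbitrary DNA.

Eluted ions carry no second signal revealing where they sat, so background must be reduced beforehand. Dilute buffers tend to let DNA sorbents retain divalent metals indiscriminately. For lead aptamers on Sepharose, cold loading in 5 mM MgCl₂ at pH 6.0, with a 5 mL wash, gives about 80% recovery against 10% on control DNA. Cadmium may need something different. Before certifying, screen media beginning with that one, and require both low cadmium retention on poly-T columns and rejection of added cobalt and zinc.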